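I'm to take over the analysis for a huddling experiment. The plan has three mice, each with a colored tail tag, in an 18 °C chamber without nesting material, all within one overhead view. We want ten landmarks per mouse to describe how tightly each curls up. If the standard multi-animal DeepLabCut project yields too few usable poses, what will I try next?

A huddle leaves hardly any boundary between one body and the next. Any method that has to divide detections among individuals will probably struggle there, and leave some unassigned. For me that would mean keeping the mice that walk about and losing the ones curled together, so the group would look more stretched out than it is. My instinct would be to label more, but that scarcely improves this mode in crowds.

I do have tags, and nowhere for a mouse to go. So a single-animal project with a separate set of parts per mouse could give me more correct points. I'll set `multianimal=False`, rename the annotations as 30 parts (`red_neck`, `green_neck` and so forth), and include plenty of huddles. A full skeleton won't prove anything, since this mode always supplies one. I'll hand-label unseen huddles and switch only if more of those points come back in the right place on the right mouse.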